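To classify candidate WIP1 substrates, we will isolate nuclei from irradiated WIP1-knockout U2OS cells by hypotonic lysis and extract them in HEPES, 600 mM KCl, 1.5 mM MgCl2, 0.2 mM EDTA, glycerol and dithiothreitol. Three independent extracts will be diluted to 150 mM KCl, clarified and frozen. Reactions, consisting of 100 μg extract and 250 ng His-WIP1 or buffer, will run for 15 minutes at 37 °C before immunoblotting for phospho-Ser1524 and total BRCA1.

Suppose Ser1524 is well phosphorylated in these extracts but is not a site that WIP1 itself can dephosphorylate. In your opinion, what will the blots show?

WIP1 can dephosphorylate ATM, so it might lower Ser1524 phosphorylation indirectly. That would require ATM to keep replenishing the site in the buffer control. However, hypotonic lysis releases most nucleotides, extraction and dilution reduce the remainder, and extract ATPases consume what is left. With no ATP added, there should be little kinase activity to suppress, and inactivating ATM cannot remove phosphate already on BRCA1.

Magnesium and dithiothreitol also support endogenous phosphatases, while warming permits proteolysis. Both processes affect the two reactions alike, provided the control receives the enzyme's storage buffer, and are unlikely to erase a strong signal in 15 minutes. Any BRCA1 lost through salt dilution, clarification or freezing is lost before the comparison. HEPES and glycerol introduce no difference.

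EDTA is too dilute to sequester all the magnesium, although a magnesium-free diluent would leave only roughly 0.3 mM free, which is low for WIP1. This could hide a real substrate but would not create a false one.

The blots should show essentially equal phospho-Ser1524 with His-WIP1 and buffer, and equal total BRCA1, even if both fade somewhat relative to unincubated extract. Loss of a known target, such as p53 phospho-Ser15, would confirm that this correct negative came from active enzyme.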